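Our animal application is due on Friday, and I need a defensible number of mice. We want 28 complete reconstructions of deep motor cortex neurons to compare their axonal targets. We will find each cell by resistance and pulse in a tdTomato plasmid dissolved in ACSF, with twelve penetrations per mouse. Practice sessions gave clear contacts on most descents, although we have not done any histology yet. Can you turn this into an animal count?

Change the pipette solution first, because your count depends on it. With ACSF, contacts can look excellent while labelling stays at zero, so your contact rate cannot predict yield.

Dissolve the plasmid at 50–300 ng/µl in 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Halt each approach when resistance is 8–10% above baseline. Require spikes before electroporating, and evoke them with brief current pulses if necessary.

Then calculate mice as cells needed ÷ (penetrations per mouse × yield per penetration × usable fraction). Allow roughly one labelled neuron per six penetrations, and assume that 0.7 of those are complete and in the right layer. This gives 28 ÷ (12 × 1/6 × 0.7) = 20 mice. Add three pilot animals and request 23.

Spike confirmation and tuned pulses may improve the yield, but do not count on that yet. These expectations rest on limited evidence, so process the pilot brains first and update both rates.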